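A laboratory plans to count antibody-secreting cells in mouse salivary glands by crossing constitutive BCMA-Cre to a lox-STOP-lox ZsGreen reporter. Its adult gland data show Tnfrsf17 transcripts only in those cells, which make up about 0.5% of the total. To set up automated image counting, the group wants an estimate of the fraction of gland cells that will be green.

A cell is green if recombination happened in it or in any ancestor. Let E be the fraction descended from cells that recombined in the embryo. Among the remainder, let p be the fraction that later express the gene, and r their probability of recombining. The green fraction is then

F = E + (1 − E) × p × r.

Predicting from adult data silently sets E to zero, giving at most 0.5%. An adult direct reporter cannot test that assumption, because it measures only p.

However, Tnfrsf17 is transcribed at the 4-cell and early 8-cell stages, when a handful of cells found the entire body. Efficient recombination then drives E, and hence F, toward 1. Expect green acini, ducts and leukocytes, and count with a direct reporter instead.

Because E can dominate, assess any driver in separate transcriptomes for every stage from oocyte through early post-implantation. No established rule converts transcript abundance into E, and ubiquitous BCMA labeling rests on a single line and reporter. Check it by comparing blood and non-lymphoid tissue from first-litter carriers with Cre-negative reporter littermates.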